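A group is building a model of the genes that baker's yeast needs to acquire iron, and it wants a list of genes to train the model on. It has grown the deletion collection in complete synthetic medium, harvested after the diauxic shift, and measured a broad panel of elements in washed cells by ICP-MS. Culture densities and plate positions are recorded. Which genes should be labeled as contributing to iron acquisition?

A list made from low iron alone could label FET3 and FTR1, the high-affinity uptake genes themselves, as irrelevant.

Consider how the numbers arise. A pellet's composition reflects transport after the cell has compensated for any defect. Well-fed cells may buffer essential elements while unneeded ones drift. An uptake mutant can thus have normal Fe, Cu, Co, Mn and Zn, yet up to about twice the usual molybdenum, which yeast does not need. Iron uptake requires copper, so poor copper supply can look the same. Why Mo rises is unknown, and the Mo-only pattern rests on one screen in synthetic medium. Under other conditions Fe or Cu can fall. The procedure must therefore accept all three signals.

1. Confirm that the medium supplies enough molybdate to quantify in cells. Check Mo, Fe and Cu in FET3, FTR1 and CTR1 deletions and iron-limited wild type, using your own harvest time and washes.
2. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied. Aim for four cultures per strain, since single cultures may miss half the hits.
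3. Normalize for biomass and plate, then compute Z = (strain value − reference median) / robust standard deviation.
4. Select Mo above 3.5, or Fe or Cu below −3.5. Adjust these cutoffs by control recovery and false discovery rate.
5. Read high Mo first as possible iron deficiency, including through copper shortage. The main alternative is mitochondrial dysfunction, especially with low K and Mn. Low Mg, P and Co suggest a vacuolar ATPase defect.
6. Test growth under iron chelation, iron-regulon induction, and whether iron or copper restores growth and Mo. Check growth on glycerol with and without those supplements, and record spent-medium pH, since acidity might promote molybdate adsorption.

Train on confirmed genes, because some mitochondrial and transcription mutants also raise Mo alone. Leave unflagged genes unlabeled, since many iron-related deletions do not shift Mo.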